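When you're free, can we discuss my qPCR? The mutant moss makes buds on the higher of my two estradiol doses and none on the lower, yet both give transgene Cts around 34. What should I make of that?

I wouldn't conclude that expression is equal. A Ct of 34 is near the limit of most assays, where a twofold difference, only one cycle, is easily lost in the scatter. In moss, very little induced transcript can be enough to change development, so your doses probably straddle a budding threshold that the qPCR can't resolve.

To rule out technical problems, check your reference gene Cts, melt curves, and no-RT and no-template controls, which should separate most of these possibilities:

1. The signal is background. If either negative control comes up within about five cycles of your samples, you can't trust the numbers. A different melt peak suggests primer dimers and calls for new primers. The correct product in the no-RT control alone calls for DNase treatment, while product in the water means replacing reagents.
2. The cDNA is poor or too dilute. In that case, your reference will also be late. Check RNA integrity and repeat with 0.5 to 1 µg per reverse transcription, blotting the moss dry before freezing. A tenfold dilution should add about 3.3 cycles to the reference, and much less indicates inhibitors.
3. The transgene primers work badly. Test them on a plasmid dilution series, and redesign if efficiency is well outside 90 to 110%.
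4. You missed the expression. By the time buds appear, induction may have faded, or it may be confined to a few cells. Harvest protonemata about 24 hours after adding fresh estradiol.

For the next run, I'd compare solvent alone, both doses and 1 µM, which some lines need for maximal induction, using three biological replicates and two reference genes. Include the untransformed mutant at your higher dose, which both defines the assay background and checks that budding requires the transgene.

If the controls are clean and the Cts at your two doses stay at 34, locate the threshold by scoring buds across twofold dose steps spanning them. With XVE, the whole transition can lie below 1 nM, though this depends on the line. Report the threshold by dose, and try more template or digital PCR if you need a transcript figure. Bring the raw curves, doses and harvest times when we talk.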